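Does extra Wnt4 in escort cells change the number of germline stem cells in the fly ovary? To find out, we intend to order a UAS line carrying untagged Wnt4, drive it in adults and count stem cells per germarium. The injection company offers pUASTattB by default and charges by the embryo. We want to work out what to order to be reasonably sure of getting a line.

A founder must survive, be fertile and transmit the insertion. Expected founders therefore equal N × s × f × t, where N is embryos injected, s is the fraction reaching adulthood, f is the fertile fraction of those, and t is the fraction of fertile adults that transmit.

Buying more embryos works only while the other terms stay appreciably above zero. Untagged Wnt4 in pUASTattB can kill larvae and pupae in the absence of Gal4, driving the product to practically nothing. Neither thinner DNA nor a cooler incubator then restores it. Whether or not the suspected promoter leak is to blame, the arithmetic says to change the construct, and pJFRC81-Insulated-GGA at ZH-86Fb does give Wnt4 lines.

We should also measure s ourselves, since labs have had differing outcomes with Wg, which sometimes transforms successfully in pUASTattB. A harmless insert supplies the baseline, and much lower larval or pupal survival with no founders would mean rebuilding.

We therefore order 250 embryos each for Wnt4 and GFP, both in pJFRC81-Insulated-GGA at ZH-86Fb, with counts at every stage.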